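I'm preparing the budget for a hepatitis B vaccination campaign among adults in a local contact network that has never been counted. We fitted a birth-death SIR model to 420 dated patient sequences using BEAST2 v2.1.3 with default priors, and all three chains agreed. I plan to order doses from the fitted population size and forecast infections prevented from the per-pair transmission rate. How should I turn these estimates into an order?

Your order scales directly with a population size, N, fitted under default priors. That setup can inflate N around fivefold and shrink transmission, β, around tenfold despite agreeing chains, so you could greatly overbuy.

First re-estimate both by approximate Bayesian computation:

1. Root and time-scale a bifurcating maximum-likelihood tree.
2. Simulate ten trees per proposal, randomly pruned to 420 tips. Ladderize all trees and scale each to a mean branch length of one.
3. Compare simulated and observed trees with a normalized tree-shape kernel (λ = 0.35, σ = 2), and call the average k.
4. Using uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t. Run about 10,000 steps.

Support for this is limited and inconsistent across labs, so test both pipelines on simulated alignments resembling yours instead of simply dividing by five.

Forecast with the better-validated N and β, retaining BEAST2's more accurate removal and sampling rates. Then multiply the remaining susceptible population by expected uptake and doses per person.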